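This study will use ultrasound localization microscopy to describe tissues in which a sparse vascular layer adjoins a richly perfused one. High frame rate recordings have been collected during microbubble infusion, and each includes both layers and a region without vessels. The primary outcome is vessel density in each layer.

Any reconstruction that reaches a per-frame detection cap will be repeated with only that cap removed, because even caps above the expected bubble count can erase faint layers. As supporting evidence is limited, we will look for coherent vessels exceeding the avascular background before attributing absence to anatomy, flow or acquisition. These maps admit false localizations and will serve only for diagnosis. Density will come from data cleared of clutter and noise before localization, with no routinely reached cap and a nearly empty avascular region.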